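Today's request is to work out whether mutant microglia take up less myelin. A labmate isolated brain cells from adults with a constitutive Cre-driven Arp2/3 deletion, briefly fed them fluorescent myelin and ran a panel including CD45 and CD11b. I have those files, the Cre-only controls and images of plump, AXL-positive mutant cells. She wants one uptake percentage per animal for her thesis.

Microglia that develop without Arp2/3 can remain CD45-low yet separate into CD11b-bright and very dim populations. That decides my denominator. Requiring bright CD11b could measure uptake in only a subset, and plump cells give me no reason to look higher on CD45.

After removing dead cells, doublets, lymphocytes, monocytes and neutrophils, I'll keep the CD45-low band at every CD11b intensity. I'll divide myelin-positive cells by total cells, overall and within each population that appears. Only one model supports this pattern, so I'll also request CD11b/PU.1 co-staining of our sections.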